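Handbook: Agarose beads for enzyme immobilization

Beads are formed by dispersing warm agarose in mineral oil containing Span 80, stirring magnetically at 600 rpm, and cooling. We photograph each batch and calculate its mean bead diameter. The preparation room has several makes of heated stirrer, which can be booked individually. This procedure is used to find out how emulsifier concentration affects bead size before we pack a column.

Book one stirrer for the entire concentration series.

1. Keep its vessel and bar constant, since both influence breakup.
2. If you need another stirrer, run every concentration on both and include stirrer and its interaction with concentration in the analysis. Identically set models can differ by around a third in particle diameter.
3. Never waive this because repeats agree or a speed mismatch seems improbable. Neither observation tests delivered agitation.
4. Measure any offset using one recipe on both machines, because the scant evidence comes from another material.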